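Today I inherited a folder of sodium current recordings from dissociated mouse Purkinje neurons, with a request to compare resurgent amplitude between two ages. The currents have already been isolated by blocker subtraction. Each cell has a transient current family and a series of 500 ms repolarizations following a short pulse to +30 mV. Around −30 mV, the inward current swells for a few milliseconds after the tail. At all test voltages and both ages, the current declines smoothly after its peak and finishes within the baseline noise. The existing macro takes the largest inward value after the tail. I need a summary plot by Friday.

The routine choice is to take the maximum over the step, and its flaw is that it accepts any inward current, whatever the source. I would worry about that with a channel such as Nav1.9. Its FHF-dependent resurgence peaks at around 2 ms, but another current, probably window current, then accumulates and lasts for at least a second. With such data, I would confine the search to the early hump and avoid using the late level as a baseline.

Does anything accumulate in this folder? Every sweep declines after its peak and ends in the noise, in both age groups. A current that grew and persisted would still be visible at 500 ms. The maximum here therefore belongs to the familiar Purkinje resurgent current, and I can keep the macro.

1. I will apply the same recording quality criteria to both ages, including stable series resistance and adequate voltage control of the transient current.
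2. I will keep the start of the search just beyond the tail and let it run to the end of the repolarization.
3. I will extract the largest inward current at each voltage from the blocker-subtracted traces, and view the marked peaks to catch stray artifacts.
4. I will calculate 100 × (resurgent peak)/(peak transient current) within each cell. I will retain the raw amplitudes as well, since an age difference in the ratio could come from either term.
5. I will plot the percentages against voltage for each age, show individual cells at −30 mV, and account for cells from the same mouse in the comparison.

The end-of-step current is effectively zero, so subtracting it would change nothing. These files need neither a narrower search nor additional recordings, and I can start the analysis this afternoon.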